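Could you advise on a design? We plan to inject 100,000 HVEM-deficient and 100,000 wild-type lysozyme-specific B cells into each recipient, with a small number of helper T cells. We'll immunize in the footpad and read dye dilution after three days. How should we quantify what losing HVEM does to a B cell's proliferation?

Your obvious control draws on the same limited supply as your test cells. Whenever an intervention depresses the comparison quantity, standing still looks like progress. Prime editing in fish embryos can thus appear more precise simply because fewer botched edits enter the total.

With HVEM, wild-type partners divide less, perhaps from losing help. The within-mouse difference would overstate the mutant's gain, even after subtracting a control difference.

Give half your recipients a littermate:wild-type mix instead, keeping the reference preparation, allotypes, cell numbers and immunization identical. Measure the highly divided fraction of each population. Mutant versus littermate tells you how the mutant changes under competition. Partner versus partner tells you how much of the gap belongs to the neighbours. Report both, with confidence intervals across mice.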